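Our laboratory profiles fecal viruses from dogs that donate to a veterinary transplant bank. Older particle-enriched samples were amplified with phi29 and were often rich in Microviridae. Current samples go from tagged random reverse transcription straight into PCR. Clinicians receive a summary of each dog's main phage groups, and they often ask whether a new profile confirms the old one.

A hurried report would call Microviridae dominance confirmed because it survived the removal of phi29. Yet the current protocol also recovers single-stranded DNA, and both profiles could be inflated.

1. Look for a cleanup before PCR. Without one, tagged primer can reach its original concentration times the transfer volume over the PCR volume. Moving 5 µl at 3 µM into 50 µl leaves up to 0.3 µM, which is enough to prime.
2. Anticipate as many Microviridae as before. Reverse transcriptase accepts DNA templates, and that leftover primer probably substitutes for a separate second-strand step.
3. Compare protocols on one extract from the same dog, because differences between animals or collection dates can obscure preparation effects.
4. Label matching profiles as unverified for abundance until you have quantitative PCR of representative single- and double-stranded phages in unamplified extract. This measurement bypasses both suspect steps.
5. Validate locally by spiking in known quantities of both DNA types. The expectation rests on limited human stool evidence, other labs do not always see it, and canine samples may behave differently.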